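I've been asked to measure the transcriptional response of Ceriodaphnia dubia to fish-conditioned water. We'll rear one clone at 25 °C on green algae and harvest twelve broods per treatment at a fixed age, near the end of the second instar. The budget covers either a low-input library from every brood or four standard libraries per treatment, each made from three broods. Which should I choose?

I'd be calling these animals equivalent because they share an age, at a point when their physiology is changing fast. Wherever an internal cycle runs at slightly different rates, a simultaneous harvest catches different parts of it. If one group trails, the cycle gets reported as a treatment effect.

My animals will be preparing to molt. Should the fish-water broods be behind, transcripts climbing toward the molt would seem repressed, and declining ones induced. I could end up describing a cuticle defense that doesn't exist, and with pools I could never recover which broods had been behind.

In Daphnia pulex, carefully timed broods of one instar can occupy molt sub-stages that matter more than predator cue and are unequally shared between treatments. For Ceriodaphnia that's only a suspicion, but separate libraries let me check it, so I'll choose those and keep sibling numbers similar.

I'll find the orthologs of the Daphnia premolt markers kkv and nvd1, and confirm that they rise before observed molts. Then I'll see whether they track clusters in the overall expression data. If so, I'll compare only within sub-stages holding replicates of both treatments, report exclusions, and include a score from the two markers in the count model to cover the remaining phase variation.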